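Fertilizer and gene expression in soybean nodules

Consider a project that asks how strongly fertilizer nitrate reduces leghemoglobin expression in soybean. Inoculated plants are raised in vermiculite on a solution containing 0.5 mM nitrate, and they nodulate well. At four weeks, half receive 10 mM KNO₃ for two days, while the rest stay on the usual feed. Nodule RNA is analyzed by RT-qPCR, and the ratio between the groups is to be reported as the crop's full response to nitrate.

Nitrate too dilute to hinder nodulation can still repress leghemoglobin. The plants on the usual feed may therefore have lost a third or more of these transcripts, and a ratio against them would miss that part of the response.

Raise a new batch without nitrogen from inoculation, letting the nodules feed the plants. For the last two days, assign groups to 0, 0.5 or 10 mM KNO₃, or to 10 mM KCl as a salt control. Harvest them together, assay each gene separately, and normalize efficiency-corrected quantities to the geometric mean of two stable reference genes. Report repression against the 0 mM group, which the KCl group should resemble.

The fraction removed by the low dose is f = 1 − (expression at 0.5 mM / expression at 0 mM). Apparent fold repression equals true fold repression × (1 − f), so a halved baseline makes a tenfold effect look fivefold.

The evidence concerns brief exposures in Lotus japonicus, so measure f in soybean. Add a group fed 0.5 mM throughout to learn what the routine feed does.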